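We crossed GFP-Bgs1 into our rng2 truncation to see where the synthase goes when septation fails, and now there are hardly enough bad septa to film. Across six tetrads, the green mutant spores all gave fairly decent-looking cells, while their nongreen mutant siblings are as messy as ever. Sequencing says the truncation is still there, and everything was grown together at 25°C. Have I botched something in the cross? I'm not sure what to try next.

Your cross is probably fine, and GFP-Bgs1 itself is the likeliest suppressor, since rescue follows GFP through six tetrads. N-terminally tagged Bgs1 partly rescues pxl1Δ and appears to help rng2 lacking its IQ motifs too, though your construct and truncation need their own check. In order, I'd consider these:

- The construct may change Bgs1 dosage, stability or activity, letting septum synthesis help a weak ring, although that mechanism is unproven. Check its promoter, which end is tagged and whether native bgs1 remains. An extra untagged copy in the mutant tests dosage, while a different tag at the native locus tests the fusion.
- The GFP parent may carry a linked suppressor. Backcross and look for green, messy recombinants, or more directly, introduce the construct afresh into your original mutant. Renewed rescue implicates the construct.
- The green cells may also carry intact rng2. This is unlikely, but quickly excluded by checking your sequencing traces for mixed peaks and running a PCR specific for the full-length allele.

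Start with the strain record and a blinded Calcofluor count of green and nongreen siblings, both mutant and wild type. Report the truncation's severity from the nongreen pair, since the green pair will understate it. Alongside, try three to four hours at 32 and 36°C, which may bring back enough bad septa to film, though you'd still be studying a suppressed strain.

Otherwise, use another Bgs1 fusion after confirming that it preserves the defect. Tagged Bgs4 or Ags1 need the same check, and can report on septum machinery but won't substitute for Bgs1. Freeze these siblings, because the suppression could be a result in itself.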